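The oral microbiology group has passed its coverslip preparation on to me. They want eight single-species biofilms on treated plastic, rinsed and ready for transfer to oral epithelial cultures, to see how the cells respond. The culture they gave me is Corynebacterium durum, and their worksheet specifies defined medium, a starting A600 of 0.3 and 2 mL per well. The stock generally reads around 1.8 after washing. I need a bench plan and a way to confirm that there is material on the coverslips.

A density of 0.3 on bare plastic makes me pause over which species I have. In multi-day Porphyromonas gingivalis monocultures, seeding that heavily can weaken or prevent the biofilm, and 0.01 is the place to start. Even there, the trend is an unquantified finding from one laboratory. My culture is C. durum, which does form biofilms from 0.3 in defined medium. The worksheet stands.

1. I will grow the starter under the group's usual conditions, wash it, and resuspend it in their defined medium.
2. I will mix it thoroughly and measure a dilution that falls within the spectrophotometer's linear range, then calculate the stock A600.
3. I will make 24 mL, enough for the eight requested coverslips and four spares. At a stock reading of 1.8, that takes 0.3 × 24 ÷ 1.8 = 4 mL of cells and 20 mL of medium.
4. I will place sterile coverslips treated side up and add 2 mL to each, mixing the suspension between wells. An additional coverslip will receive sterile medium as a blank.
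5. I will keep to the worksheet's atmosphere, incubation time and feeding schedule, pipetting against the well wall to protect the films.
6. At harvest, I will rinse each coverslip gently in PBS. I will stain the spares and the blank with crystal violet, then subtract the blank's reading. This tells me what stayed attached, which the cloudiness of a well cannot.
7. Provided the spares show consistent retained biomass, I will pass the eight unstained coverslips straight to the epithelial cultures.

Nothing in this request calls for a reduced inoculum or a new round of optimization, so I can book the incubator and proceed.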